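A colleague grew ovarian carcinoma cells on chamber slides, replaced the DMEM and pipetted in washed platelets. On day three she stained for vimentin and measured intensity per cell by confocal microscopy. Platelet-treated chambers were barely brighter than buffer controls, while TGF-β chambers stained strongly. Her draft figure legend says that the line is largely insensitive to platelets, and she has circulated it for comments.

That legend could assign to the cells a weakness caused by the medium. DMEM supplies about 1.8 mM calcium, which probably lets washed platelets activate while still settling. Soluble TGF-β has no such step to lose, so its success does not validate the platelet delivery.

I recommend repeating the slides with EGTA pipetted in immediately before the platelets (2 × 10⁷/mL). Cover 0, 1, 1.5, 2, 2.5 and 3.5 mM, with buffer and 20 ng/mL TGF-β chambers at each level. Close spacing matters because roughly matching the calcium can improve induction, whereas going past 3 mM may all but eliminate it. Add two volumes of fresh medium at 24 hours, fix on day three and image with identical settings.

Select the level with the brightest platelet-induced staining among those that leave both controls and attachment unaffected. Inspect cell shape too, because rounding distorts intensity. The benefit is not established across lines, so judge it against the chambers without EGTA. The legend should wait for that comparison.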